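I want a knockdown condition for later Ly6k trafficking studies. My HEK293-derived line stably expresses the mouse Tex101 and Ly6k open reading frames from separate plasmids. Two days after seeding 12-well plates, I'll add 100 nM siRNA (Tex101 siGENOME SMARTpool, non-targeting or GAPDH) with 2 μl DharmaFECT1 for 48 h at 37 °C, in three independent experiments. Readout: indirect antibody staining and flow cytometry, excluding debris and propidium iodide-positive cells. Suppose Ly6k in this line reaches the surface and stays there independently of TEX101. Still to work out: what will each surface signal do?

Your two proteins come from separate transcripts, so destroying Tex101 mRNA should leave Ly6k synthesis alone, and on your assumption its delivery and retention won't change either.

I did consider whether the pool could silence Ly6k directly and mimic dependence. Although both proteins belong to the Ly6/uPAR family, a shared fold doesn't imply the near-perfect nucleotide match needed for cleavage. Seed-mediated repression acts mainly through 3′ untranslated regions, your construct lacks the native one, and pooling dilutes each seed. A substantial drop is therefore unlikely, even at 100 nM. The other consideration is that existing GPI-anchored TEX101 must be lost through turnover, shedding or division. Over 48 hours in growing HEK293 cells, that should limit the depth of knockdown without hiding it.

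With the mouse-directed pool, expect surface TEX101 to fall clearly relative to the non-targeting control, probably with residual staining and perhaps a bright shoulder of poorly transfected cells. Surface Ly6k should stay essentially unchanged, with its histogram overlapping the controls. Non-targeting and GAPDH siRNAs should leave both signals near their usual levels in your live-cell gate. That gives you a usable TEX101-depleted condition for the trafficking work.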